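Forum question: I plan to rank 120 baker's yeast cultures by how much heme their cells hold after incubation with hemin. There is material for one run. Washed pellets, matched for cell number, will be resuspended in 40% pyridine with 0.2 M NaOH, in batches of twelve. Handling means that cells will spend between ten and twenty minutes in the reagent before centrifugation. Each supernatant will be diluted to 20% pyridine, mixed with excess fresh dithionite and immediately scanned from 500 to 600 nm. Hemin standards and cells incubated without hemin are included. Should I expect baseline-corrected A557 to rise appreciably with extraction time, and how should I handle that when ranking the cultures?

For A557 to rise appreciably between ten and twenty minutes, some step in extraction has to be unfinished at ten, so let's look for one that slow.

The pyridine hemochrome assay works readily on dissolved proteins, whereas we have cells with a tough wall. But that wall is porous to molecules the size of heme, and alkali loosens it further. The real barriers are the membranes, which 40% pyridine with 0.2 M NaOH should disrupt rapidly. If we take a cell radius of 2.5 µm and a diffusion coefficient of roughly 100 µm² per second, escape takes less than a tenth of a second. Even if we slow that a thousandfold, we need only about a minute.

Could release be slower than escape? The reagent denatures hemoproteins and supplies an enormous excess of competing ligand, so noncovalently bound heme should come free quickly. Hemin-fed cells may also carry aggregates, but alkaline pyridine is an excellent solvent for those. Some covalently bound heme c could stay with the pellet, though we would expect that small pool to contribute little change over ten more minutes.

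Next we can ask whether the signal drifts for other reasons. The reduced hemochrome is vulnerable to air, but we form it with fresh dithionite and scan immediately. During the variable wait, the heme is mainly in the oxidized form, which is reasonably stable on this timescale. Longer exposure might release more cell material, but centrifugation and baseline correction deal with its broad background, and the cells without hemin show us the endogenous signal. Hemin that stays on the wall through washing will be counted at either time, so our ranking is of total cell-associated heme.

These are estimates, but they leave a comfortable margin, and extraction time is unlikely to disturb the ranking beyond ordinary pipetting and cell-count error. We can run the batches as planned and rank on baseline-corrected A557 against the standards, with no time correction.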